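Dear colleague,

A cell biologist who finds normal enzyme activity in an extract tends to assume that the cells were normal too. Yet kidney cells lacking Rac1 overactivate RhoA, a regulator of contraction, specifically in the phase before division. Grind up an unsynchronized culture, and the other phases drown out the excess.

Microbiologists can be misled when they judge antibiotic susceptibility from light scattered by single bacteria. Near the inhibitory dose, some cells' spectra shift in opposite directions while others stay put, so the mean suggests resistance. Both measurements lose a real response by blending things that behave differently. That brings me to your proposal.

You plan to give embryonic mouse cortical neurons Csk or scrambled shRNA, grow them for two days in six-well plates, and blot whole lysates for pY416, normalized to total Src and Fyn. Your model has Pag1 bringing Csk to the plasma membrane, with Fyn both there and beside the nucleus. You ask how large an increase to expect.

Your lysate blends locations much as the kidney extract blends phases. Membrane kinase loses its brake, while perinuclear kinase had little Csk to lose and probably dilutes the response. I see no reason to invoke opposite shifts, as in the bacteria, and scoring whole cells individually would still mix your pools. So does normalizing to total kinase. You may see almost no increase, and abandon a sound hypothesis.

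Csk knockdown can raise activation near the membrane even when the lysate looks flat. Please rock the intact neurons in 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, then wash twice with 50 mM glycine. Lyse in 1% Triton with protease and phosphatase inhibitors, leaving out SDS so that the kinases travel with labeled surface proteins. Blot the streptavidin pull-down beside its input, and look for a higher pull-down to input pY416 ratio in each knockdown than in its paired control.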